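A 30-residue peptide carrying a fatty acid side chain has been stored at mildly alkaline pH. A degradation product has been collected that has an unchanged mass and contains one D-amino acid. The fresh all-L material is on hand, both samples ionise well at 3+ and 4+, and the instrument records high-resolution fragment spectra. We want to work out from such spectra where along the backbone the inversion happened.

Each fragment's intensity is roughly the number of precursors multiplied by the share following that pathway. Inversion leaves masses alone, so only the shares can locate it. Dividing by the total removes the precursor count:

p(i) = I(i) / ΣI,

where the sum covers b and y ions matched within 10 ppm, with charges listed separately.

Subtraction then removes ordinary sequence preferences:

ΔI(i) = mean p(i, degraded) − mean p(i, fresh).

The shares also depend on precursor charge. Both forms can cleave everywhere in nearly equal proportions, so a full ladder does not imply a useful ΔI. That can happen at 3+, despite the appeal of its reduced proton mobility. Choose 4+ here. This choice is empirical and rests on one comparable peptide, so test a synthetic epimer.

Average twenty HCD spectra per sample at 20% normalised collision energy, and t-test ΔI for each y²⁺ ion. A central D-residue favours cleavage one or two bonds towards the C-terminus. Since y(n) forms after residue 30 − n, the strongest significant gain implicates 30 − n or 29 − n. Quote a window of about three residues. Sites near the ends may leave ΔI flat.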